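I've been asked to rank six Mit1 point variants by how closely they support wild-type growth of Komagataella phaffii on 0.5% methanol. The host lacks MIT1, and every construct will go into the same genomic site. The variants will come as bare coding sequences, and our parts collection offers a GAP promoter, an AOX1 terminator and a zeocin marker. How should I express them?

Position effects would be most people's concern, but a shared integration site deals with those.

What bare coding sequences lack is their regulation. If a gene normally surges under the assay condition, a borrowed promoter has to match that surge, however strong it is elsewhere. Otherwise the assay starts with a deficit.

MIT1 surges on methanol, just when output from our convenient GAP part can sag. Even a harmless substitution would then grow worse than wild type, and I might label all six residues important.

A lone GAP-driven copy of normal MIT1 already gives reduced AOX1 and DAS transcripts and slow growth. Doubling it restores growth, but leaves the response to methanol concentration abnormal. I'll therefore clone the native promoter and use one verified copy of each variant, with unmodified MIT1 built identically.

Should GAP prove unavoidable, I'll first titrate unmodified MIT1 at one, two and three copies against that control. That means transcripts before the shift and hourly for four hours, then several days of growth and formaldehyde readings. The variants will go in at the lowest dosage that matches both control growth and clearance.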